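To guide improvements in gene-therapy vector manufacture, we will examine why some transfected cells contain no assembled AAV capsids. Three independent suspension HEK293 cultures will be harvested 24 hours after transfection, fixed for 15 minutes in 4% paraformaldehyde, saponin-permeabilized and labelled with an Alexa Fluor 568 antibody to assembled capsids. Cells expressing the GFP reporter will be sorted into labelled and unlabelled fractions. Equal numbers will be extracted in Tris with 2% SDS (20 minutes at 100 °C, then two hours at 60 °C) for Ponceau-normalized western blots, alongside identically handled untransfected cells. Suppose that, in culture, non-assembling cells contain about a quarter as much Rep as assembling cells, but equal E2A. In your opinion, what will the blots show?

My first thought is whether protein from fixed, permeabilized cells will still blot faithfully. Paraformaldehyde cross-links proteins and modifies epitopes, which could weaken bands or leave material near the top of the gel. But fifteen minutes is a short fixation, and prolonged heating in Tris and SDS is well suited to reversing it. Both fractions also come from the same fixed suspension. To erase a fourfold difference, Rep recovery would have to be four times worse in assembling cells. Rep's association with viral DNA and capsids might shift recovery somewhat, but I can't see it doing that much after this extraction.

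Could Rep or the E2A protein leak out during staining and sorting? Fixation comes first, both proteins are largely nuclear, and saponin acts mainly on cholesterol-rich membranes. I would expect small losses, similar in the two fractions.

Then I wonder about the sort itself. Weakly labelled assembling cells could fall into the unlabelled gate and narrow the difference. If they made up a tenth of that fraction, and carried the full amount of Rep, the ratio would move from 0.25 to about 0.33, which leaves the conclusion intact. GFP and Alexa Fluor 568 are readily separated, and the GFP gate keeps untransfected cells from diluting the unlabelled fraction.

I therefore expect the blots to reflect what was in the cultures. After Ponceau normalization, the GFP-positive, capsid-negative fraction should show clearly weaker Rep bands, roughly a quarter of the capsid-positive intensity within the linear range of detection. The E2A DNA-binding protein, at about 72 kDa, should be similar in both, and untransfected cells should show no specific band for either, since HEK293 cells supply E1 but not E2A. There may be slight smearing from residual cross-links, but it shouldn't obscure that pattern.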